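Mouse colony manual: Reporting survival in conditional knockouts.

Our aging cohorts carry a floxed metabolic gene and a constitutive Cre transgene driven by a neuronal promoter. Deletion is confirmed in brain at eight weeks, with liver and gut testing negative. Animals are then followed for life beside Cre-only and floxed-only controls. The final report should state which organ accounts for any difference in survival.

These curves reflect deletion wherever Cre has ever been active, and promoter specificity can change with age. Worm *rab-3* transgenes, nominally neuronal, can turn on in aging intestine. Whether your mouse line does likewise needs testing.

1. Assay recombination across organs in middle-aged and old knockouts, because early samples and single-allele controls miss later deletion.
2. If another organ is affected, delete the gene there separately, to learn whether that alone changes survival.
3. Report "Cre-expressing cells" until other organs are excluded, because neurons may not be responsible.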